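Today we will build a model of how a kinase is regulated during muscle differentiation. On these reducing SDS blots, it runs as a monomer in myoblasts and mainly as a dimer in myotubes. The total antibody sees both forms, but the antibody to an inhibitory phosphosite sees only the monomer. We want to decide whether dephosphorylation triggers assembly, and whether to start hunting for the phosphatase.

Turn that dimer into monomers and probe again before you build any model. The phosphatase idea rests entirely on one blank band, and that band contains something SDS failed to pull apart. Whatever structure remains may cover the phosphosite, even after transfer. You might object that the total antibody binds perfectly well. It does, but it recognizes a different epitope, and masking can be selective.

So split your myotube sample. Prepare one part normally, and leave the others in reducing 2× SDS loading buffer for progressively longer, perhaps five minutes to an hour at 95°C. There is no established time. If the protein breaks down, lower the temperature and wait longer. You want the gentlest treatment at which the dimer is almost gone and the monomer has grown accordingly.

Then compare phosphosite signals side by side. If plenty of phosphorylated monomer was there already, isolate the dimer first. We have little evidence on how often masking happens, which is why you test. Should phosphorylation emerge as the subunits separate, you may have no dephosphorylation to explain.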